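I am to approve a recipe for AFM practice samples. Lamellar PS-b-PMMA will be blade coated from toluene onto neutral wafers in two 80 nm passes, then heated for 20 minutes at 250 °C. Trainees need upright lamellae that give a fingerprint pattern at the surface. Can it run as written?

I pause over the two passes, since the recipe treats something built in stages as one piece. When layers organise faster than they merge, each may settle into its own arrangement and keep it. That is probably why cylinder-forming PS-b-PMMA can orient differently in two coats than in one of equal thickness. With cylinders, I would have to work out how each layer orders and how the two join.

This polymer forms lamellae, though, and on a neutral substrate with this anneal they end up vertical by either route. The upper sheets may cross the lower ones, but the tip will still meet upright lamellae. I'll approve the two passes and the 20 minute anneal unchanged.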